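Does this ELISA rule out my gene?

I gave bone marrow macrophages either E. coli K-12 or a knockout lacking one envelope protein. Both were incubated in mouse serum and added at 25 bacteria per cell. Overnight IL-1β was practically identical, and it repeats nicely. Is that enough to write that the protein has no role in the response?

Not yet. Your cells may have engulfed more knockout, hiding lower activity per bacterium. Repeat with both strains, with and without serum. Allow 30 minutes of uptake, kill external bacteria with an hour of validated antibiotic, then wash, lyse, and plate. Read IL-1β from parallel wells. Because release can occur without ingestion, and opsonization can suppress it, also test cytochalasin D throughout, confirming that it stops entry. Extra internal knockout plus reduced release under blockade suggests a hidden contribution. Unchanged release under blockade means you should not credit uptake.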